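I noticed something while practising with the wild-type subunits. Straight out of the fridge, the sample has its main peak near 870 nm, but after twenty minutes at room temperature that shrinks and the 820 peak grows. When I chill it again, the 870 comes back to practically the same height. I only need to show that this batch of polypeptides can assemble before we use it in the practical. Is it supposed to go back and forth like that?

Yes, it is supposed to do that, and you have already shown that the batch can assemble. The 820 nm peak is the B820 subunit, an alpha and a beta polypeptide holding two bacteriochlorophylls. Cooling encourages these subunits to associate into the larger LH1 complex, which absorbs near 870 nm, and warming separates them again. Your detergent concentration simply puts the changeover between fridge and room temperature. Getting practically the same height back means you are losing very little pigment or protein along the way.

For your record, scan the same sample from about 700 to 950 nm cold, warm and chilled again, and overlay the three traces. Note the temperatures, the protein and detergent concentrations, and how long the recovery takes, since you will need that for the class timetable. That is all the checking this batch needs.

For the practical, keep the samples on ice in foil and have students measure promptly. Cold cuvettes fog up and raise the baseline, so wipe the windows just before each scan. Give each group its own aliquot, because repeated exposure to light and air gradually damages the pigment. A growing peak near 780 nm (free bacteriochlorophyll) or 690 nm (oxidized pigment), together with poorer recovery at 870, tells you it is time for a fresh one.

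If you would like the 870 form to last longer on the bench, lower the detergent concentration a little with detergent-free buffer. With octyl glucoside, going from around 0.8% to 0.6% usually favours assembly, but try a small portion first, as too little detergent can turn it cloudy. Otherwise, keep the recipe as it is and let the students warm and chill it themselves. It makes a lovely demonstration of reversible self-assembly.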